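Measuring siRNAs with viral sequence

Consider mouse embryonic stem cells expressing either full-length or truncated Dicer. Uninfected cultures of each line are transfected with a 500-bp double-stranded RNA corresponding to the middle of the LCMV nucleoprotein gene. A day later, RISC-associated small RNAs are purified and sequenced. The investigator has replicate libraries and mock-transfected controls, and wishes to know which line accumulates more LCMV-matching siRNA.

The ordinary count of 21–23-nt reads is appropriate here. That count can mislead during LCMV infection, when the virus generates short RNAs from its segment ends with a non-templated 5′ G. Those RNAs appear largely Dicer-independent, persist through RISC purification, and spread from 20 nt into the siRNA window, so they need their own tally. These cultures, however, are uninfected and received only an internal stretch of one gene. They contain neither viral transcription nor segment termini, and there is nothing of that kind to flag.

The analysis proceeds as follows.

1. Trim adapters and retain reads of 18–32 nt.
2. Align them, without splicing, to a combined reference containing the mouse genome and the exact transfected sequence. Use the same settings for every library, and count each read once.
3. Plot the lengths of reads matching the transfected RNA, one strand at a time. Dicer processing should give a peak near 22 nt on both strands, whereas degradation tends to give a broad spread.
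4. Count all matching reads of 21–23 nt on both strands, whatever their first base. Confirm that the mock controls give negligible counts.
5. Calculate abundance as 1,000,000 × that count ÷ host miRNA reads.
6. Compare the lines across biological replicates. The measure is relative to miRNAs, so check that the lines have similar overall miRNA levels, as well as similar transfection efficiency.

If the expected peak is present, report the normalized count as the siRNA estimate. If it is absent, describe the reads only as siRNA-sized. Removing reads because they begin with G would merely discard legitimate products in this experiment.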